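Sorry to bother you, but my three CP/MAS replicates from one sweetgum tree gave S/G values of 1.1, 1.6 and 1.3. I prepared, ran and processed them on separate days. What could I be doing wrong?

My best bet is processing. The 153 and 147 ppm bands overlap heavily, so small changes in phase, baseline or integration limits move the ratio considerably. Your range corresponds to only 52 to 62% syringyl.

Reprocess all three in one sitting with the same referencing, line broadening (about 30 to 50 Hz), baseline method and integration limits. Phase each carefully, and constrain positions and widths if you fit peaks. If the values converge, save that recipe.

If they don't, run one rotor twice without touching it, then again another day. Disagreement between consecutive runs points to noise, and four times the scans will double your signal-to-noise. Disagreement only between days suggests tuning or cross-polarisation drift. Tune for every sample, check the match on glycine, use a ramp, and keep contact time and spinning speed fixed.

If that rotor repeats well, look at preparation. Sapwood, heartwood and tension wood can differ, and tannins overlap the lignin bands. Pool and mix the powder, extract it with aqueous acetone, and condition it at one humidity.

Should the scatter persist, report 1.3 with a standard deviation of about 0.3, and use thioacidolysis or pyrolysis GC-MS to resolve smaller differences.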